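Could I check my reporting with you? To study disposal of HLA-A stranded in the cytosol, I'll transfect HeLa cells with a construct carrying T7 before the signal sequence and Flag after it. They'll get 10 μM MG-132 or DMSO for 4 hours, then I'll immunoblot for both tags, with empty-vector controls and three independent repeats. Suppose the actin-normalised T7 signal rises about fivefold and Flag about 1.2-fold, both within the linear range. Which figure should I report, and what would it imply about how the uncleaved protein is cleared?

Your two tags count different pools. T7 on the full-length band marks molecules that retain their signal sequence, whereas Flag marks both those and the processed protein. A large rise in a small pool therefore barely moves the total. As a rough check, if uncleaved protein starts at 5% of the total and rises fivefold while the rest stays constant, Flag rises exactly 1.2-fold. Your figures are quite compatible.

One concern is that MG-132 also inhibits calpains and lysosomal cathepsins. To change the interpretation, these would have to perform most of the clearance. Cathepsins would require delivery of the precursor to lysosomes, and calpains generally make limited, calcium-dependent cuts. A cytosolic protein with exposed hydrophobic signal and transmembrane segments is a typical substrate for ubiquitin-dependent quality control, so the proteasome is much the likeliest target. Epoxomicin would provide a more selective confirmation.

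MG-132 could also increase expression from the plasmid, but a general increase large enough to explain fivefold more T7 should raise Flag far more than 1.2-fold. Finally, the N-terminal tag might affect how much protein misses the ER. That would matter for estimating the native failure rate, but you are asking about disposal of the uncleaved pool, using the same construct in both conditions.

Report the roughly fivefold increase in the actin-normalised, full-length T7 band as your main result, and give the 1.2-fold Flag change alongside it as total tagged HLA-A. Together they indicate that the uncleaved protein is a minor, short-lived population that is normally cleared rapidly by an MG-132-sensitive route, most likely the proteasome, while the bulk of the HLA-A is little affected over four hours. Describe the figure as fivefold accumulation, since a degradation rate would need a chase experiment.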